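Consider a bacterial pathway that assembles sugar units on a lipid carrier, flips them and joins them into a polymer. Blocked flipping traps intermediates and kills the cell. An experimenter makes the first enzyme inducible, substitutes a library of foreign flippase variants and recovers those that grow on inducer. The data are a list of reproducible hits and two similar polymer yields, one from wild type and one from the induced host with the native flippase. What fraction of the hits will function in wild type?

Let a be a variant's activity, and let Ti and Tn be the activities needed to survive under induced and native initiation. Selection establishes that a ≥ Ti. If Tn is higher, the fraction that transfers is

f = (number of hits with a ≥ Tn) / (number of hits).

It is tempting to equate Tn/Ti with the ratio of the two yields. Yet both yields came from an efficient flippase, so they locate neither threshold. A limiting later step could mask a large difference in supply, and newly acquired activities may bunch just above Ti. These mechanisms are plausible but unproven. Either could put f well below one half.

Thus f has to be measured. Use a host with native initiation and an inducible backup of the native flippase. With the backup on, insert each hit at the native flippase locus, retaining its expression signals. Plate dilutions and record colony size and R = uninduced count / induced count, with native and unmutated foreign flippases as references. Confirm passes by deleting the backup and detecting polymer, then divide confirmed passes by hits tested.

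If selection already used native expression and gene dosage, the thresholds coincide and this concern disappears.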